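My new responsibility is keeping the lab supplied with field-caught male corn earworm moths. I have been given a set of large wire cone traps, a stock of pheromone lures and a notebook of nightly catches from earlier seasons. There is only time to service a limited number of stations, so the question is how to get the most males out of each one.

It is tempting to assume that a big cone and a fresh lure are all that matter. Yet these moths can see at night, and they appear to locate a pale object among leaves more readily than a gray one. Brighter cloth tends to outcatch darker cloth, so a wrap's effect on the scent plume cannot be the whole explanation.

My main job, then, is to sheathe each cone and its collector in white cheesecloth, or yellow if necessary. I will attach the pieces individually, keep the way in open, standardize the fabric and its thickness, and replace it when grimy. Lures belong at the center of the entrance, and traps belong in plain view.

I can reasonably hope for one and a half to two times the catch, sometimes much more, but the evidence is slim. To find my own figure, I will leave a bare trap in each of several blocks, bait everything alike and rotate positions nightly. I will judge by counts, survival and each trap's proportion of its block's catch that night.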